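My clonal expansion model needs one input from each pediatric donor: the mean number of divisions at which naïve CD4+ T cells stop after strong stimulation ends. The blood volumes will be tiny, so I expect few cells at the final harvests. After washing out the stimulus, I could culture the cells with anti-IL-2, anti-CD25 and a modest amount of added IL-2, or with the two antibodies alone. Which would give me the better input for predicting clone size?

Survival and division can be separated in these cultures. When strongly activated human naïve T cells sit in both blockers, 31.6 U/mL IL-2 keeps more alive with no detectable extension of division. That favors my first option.

The antibodies alone look cleaner on paper, but I would lose cells I could have kept and estimate each plateau from thinner counts. My model magnifies that uncertainty, since an error of half a division changes predicted expansion about 1.4-fold.

To stay within the conditions where this holds, I'll stimulate dye-labeled cells for 42 hours using 100 U/mL IL-2 and anti-CD3/CD28 beads at one per cell. After bead removal and two washes, most cells will go into anti-IL-2 clone MQ1-17H12 at 5 µg/mL, basiliximab at 1 µg/mL and recombinant human IL-2 at 31.6 U/mL. I'll reserve some for blockers alone and some for plain medium.

On each of the next four days, I'll use counting beads to find the number of live cells per generation. Each count converts to a cohort number, C_i = count/2^i, where i is the number of divisions. Mean division number is then Σ(i × C_i)/ΣC_i, and its plateau is my model input.

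Before fitting anything, I'll check that the IL-2 wells have a larger late ΣC_i than blockers alone and the same mean division number. If they divide further, I'll try reducing the dose first.

I also need to keep the model's inputs straight. Any death rate meant to describe IL-2 deprivation must come from blockers alone. Donor differences that depend on the cells' own IL-2 must come from plain medium, because either blocked condition can hide them.

For the division limit itself, I'm choosing both antibodies with added IL-2.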